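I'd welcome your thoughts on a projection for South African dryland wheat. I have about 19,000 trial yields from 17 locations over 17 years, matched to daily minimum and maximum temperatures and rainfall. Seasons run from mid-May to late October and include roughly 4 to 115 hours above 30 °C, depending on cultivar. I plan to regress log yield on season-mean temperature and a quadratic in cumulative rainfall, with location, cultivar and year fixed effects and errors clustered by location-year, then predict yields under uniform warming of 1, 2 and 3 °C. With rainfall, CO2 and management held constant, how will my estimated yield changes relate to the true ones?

Your temperature coefficient will respond to whatever moves the average over about 165 days, which is mostly ordinary winter days and nights. Wheat responds very differently to a mild July night, which may be harmless or helpful, and a hot spring afternoon, which can reduce grain set or shorten filling. Even 115 hours above 30 °C is only about 3% of the season. Making those hours 5 °C hotter would move the mean by roughly 0.15 °C, easily hidden by a cool fortnight. You could therefore obtain a modest slope whether severe heat damage was present or absent.

The mean would still serve if hot hours rose with it historically just as they would under uniform warming. It will capture some of that damage, but after your fixed effects, much of its variation will probably reflect winter conditions only loosely tied to spring extremes. Uniform warming raises every hot afternoon and pushes many near misses over the threshold. As a rough estimate, hours above 30 °C could double with 2 °C of warming. If each extra day's worth cost even a few percent of yield, an additional 30 to 50 hours would matter considerably. A single slope also cannot represent that accelerating exposure.

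Warm seasons could stand in for dry spells that total rainfall misses, which would push the estimate the other way, but there is no reason to expect the errors to balance.

Your estimates will most likely understate the true losses, with the gap widening from 1 to 3 °C. Use your daily minima and maxima to interpolate hourly temperatures, then fit exposure bins or degree-days with a separate term above 30 °C, keeping your fixed effects and clustering. For each scenario, shift the daily temperatures and recompute exposure before predicting. Comparing the two models will show how much the mean concealed.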